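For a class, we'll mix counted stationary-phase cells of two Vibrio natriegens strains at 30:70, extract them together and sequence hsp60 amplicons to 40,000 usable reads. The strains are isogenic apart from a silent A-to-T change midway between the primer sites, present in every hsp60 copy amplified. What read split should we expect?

Most people would worry about depth, but 40,000 reads puts read-sampling error well below one percentage point.

The subtler issue is inferring a ratio after amplification, which shifts whenever one template is recovered more readily. In melt-curve genotyping, a variant under a primer can hide an allele, probably by delaying its copying. Among Vibrio species, hsp60 reads tend to overstate V. vulnificus and V. cholerae, possibly because of primer affinity and their copy on each chromosome.

Such a shift requires a difference that extraction or PCR can act on. Your strains have the same envelope, gene dosage, primer sites, product length and GC content, and the distinguishing base lies away from both primers. Expect close to 30:70. Count the reads carrying each base, and use those fractions directly as cell shares.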